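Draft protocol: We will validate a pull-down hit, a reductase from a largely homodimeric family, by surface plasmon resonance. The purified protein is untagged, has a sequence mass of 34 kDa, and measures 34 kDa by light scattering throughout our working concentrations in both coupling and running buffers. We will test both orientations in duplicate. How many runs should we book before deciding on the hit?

Comments: The booking depends on whether purification leaves a binding surface covered, since a covered site gives no signal. Nuclear HIV capsids, for example, escape antibodies beneath a coat of host protein. A homodimeric hit can likewise fail in both orientations, apparently because the bait needs the subunit interface, and then requires another run after dissociation with acid.

That requires a second subunit. This protein's solution mass equals that of one chain, so it is already a monomer, whatever its relatives do. Four runs will suffice.

1. Immobilize the reductase and run two bait series at 0.05–25 µM.
2. Reverse the orientation and run two more.
3. Subtract the reference, and keep the hit if binding is specific and concentration dependent.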